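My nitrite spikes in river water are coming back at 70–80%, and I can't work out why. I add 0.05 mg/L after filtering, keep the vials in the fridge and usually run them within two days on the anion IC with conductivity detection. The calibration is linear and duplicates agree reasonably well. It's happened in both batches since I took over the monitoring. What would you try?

My best bet is chloride interference. Nitrite elutes just after chloride, and at 0.05 mg/L it can sit on the tail of a much larger peak and lose area in integration. Clean standards would still give a linear calibration. The other main candidate is microbial loss in storage, since filtering and chilling do not always stop it.

To separate them, spike filtered river water, deionised water and deionised water containing your river's chloride concentration. Run them immediately alongside unspiked river water, then again after two days in the fridge.

If only the river and chloride spikes are low straight away, it is chloride. Inspect the baseline and try a consistent tangent skim, weaker eluent or chloride-matched standards. If the river spike starts well and then falls, use sterile 0.2 µm filters and vials, and analyse the same day. Never acidify, because that destroys nitrite.

If even the fresh deionised water spike is low, check the pipette and remake the spiking solution, as dilute nitrite keeps poorly. Since this began at the handover, check the units too: 0.05 mg/L as nitrite is only 0.015 mg/L as nitrogen, and using the mass of sodium nitrite as though it were nitrite gives 67% recovery.

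Should chloride remain troublesome, UV detection near 210 nm or the Griess colorimetric method at 540 nm will handle this level well.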